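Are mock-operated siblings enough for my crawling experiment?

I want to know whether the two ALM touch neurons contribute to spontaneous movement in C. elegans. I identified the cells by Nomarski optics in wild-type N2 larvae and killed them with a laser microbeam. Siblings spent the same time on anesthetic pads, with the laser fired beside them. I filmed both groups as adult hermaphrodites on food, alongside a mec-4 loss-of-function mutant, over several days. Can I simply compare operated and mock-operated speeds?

Yes, that is the right comparison.

Sibling controls can mislead when both groups carry an ablation tool that does harm before it is switched on. For example, miniSOG in touch neurons can slow worms kept in darkness, so killing the cells may seem to add nothing. Reports of this are mixed, and anyone using such a line should check dark carriers against transgene-free animals. Your worms are plain N2, however. They express no tool that could impair the controls, and your mock operation covers mounting and anesthesia.

You can go ahead as usual.

1. Confirm that the ALM cells were lost. Exclude failed operations and visibly injured animals by rules applied without knowledge of their speeds.

2. Check that the recordings were made on settled plates, protected from vibration, stray light, and temperature swings. Half an hour of rest followed by 15 minutes of filming is reasonable. Hermaphrodites on food were a good choice, because touch-related lethargy is much harder to see in males or on bare agar.

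3. Calculate each worm's mean speed, using identical tracking settings throughout.

4. Verify that the mec-4 mutant is slower than the mock-operated worms. If it is not, your assay may be unable to reveal the effect you are seeking.

5. Estimate operated speed minus mock-operated speed, with a 95% confidence interval that accounts for plate and day.

6. Read the interval. If it lies below zero, the result supports a role for ALM in promoting crawling. If it is narrow and close to zero while the mutant is slow, losing ALM has little effect under your conditions. A wide interval spanning zero leaves the question open.

Limit your conclusion to the pair you removed, since the remaining touch neurons could still sustain activity. You do not need an additional baseline group.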